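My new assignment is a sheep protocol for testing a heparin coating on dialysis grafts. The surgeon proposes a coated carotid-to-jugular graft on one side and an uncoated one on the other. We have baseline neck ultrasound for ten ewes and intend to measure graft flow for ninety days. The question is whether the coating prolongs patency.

Both jugulars would receive an anastomosis, which gives me pause. In goats, that arrangement can narrow both outflows in around a month and cause brain edema. I cannot count on heparin to prevent it, since the narrowing comes from tissue growth and needs no clot.

Sheep may have different collateral drainage, and even the goat findings vary among labs. I will check ovine anatomy and complication reports with our veterinarian. Meanwhile, I will propose one graft per ewe, with coating and side randomized, the other jugular preserved, and numbers recalculated for separate groups.

If pairing is essential, a small group goes first, with neurological humane endpoints and follow-up well past week four. Weekly scans will cover both veins. Narrowing in both triggers prompt veterinary review and extra checks despite good flow, while head swelling or neurological signs are emergencies.

After any early loss, I will examine the brain and venous junctions and keep that ewe's grafts in the patency calculation, since omitting them could overstate success.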